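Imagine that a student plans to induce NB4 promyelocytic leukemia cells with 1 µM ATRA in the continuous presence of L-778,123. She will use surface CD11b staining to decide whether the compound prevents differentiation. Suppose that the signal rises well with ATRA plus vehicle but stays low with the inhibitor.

**Why is calling a block premature?** In HL60 cells given 5 µM ATRA, this drug suppresses surface CD11b, burst and lobulation despite strong granulocytic mRNA induction.

**Must NB4 cells behave likewise?** No. That mismatch, and the recovery of markers and burst without lobulation after washout, are established in HL60 and need checking here.

**Where should she start?** She should measure Day 3 ITGAM, ITGB2 and JAML transcripts against untreated, drug-only and ATRA plus vehicle controls. She should also remove both compounds at 24 hours, then compare Day 3 staining and burst with an ATRA-only pulse before deciding.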